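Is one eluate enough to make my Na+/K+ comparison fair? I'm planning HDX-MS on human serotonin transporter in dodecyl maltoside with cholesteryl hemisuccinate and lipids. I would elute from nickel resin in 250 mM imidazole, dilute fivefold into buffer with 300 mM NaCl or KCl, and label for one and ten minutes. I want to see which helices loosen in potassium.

Most people would match the dilutions and trust the imidazole to cancel. It need not. Samples containing it exchange more in several regions in K+ but hardly change in Na+, so replicates and sodium-only controls miss the bias. Is imidazole itself responsible? I think so, although stray sodium or handling might contribute.

Don't just discard the affected regions, because real K+ increases overlap them, including in extracellular loop 3. Dialyze half your eluate into each buffer before labeling, and assign to potassium only the differences that remain.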